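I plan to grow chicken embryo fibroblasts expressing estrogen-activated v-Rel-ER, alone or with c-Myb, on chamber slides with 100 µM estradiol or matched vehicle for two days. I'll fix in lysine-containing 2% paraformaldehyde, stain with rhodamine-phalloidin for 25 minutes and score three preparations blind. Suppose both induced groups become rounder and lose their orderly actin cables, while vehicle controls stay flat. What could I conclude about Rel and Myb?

The tempting reading is that activated Rel remodels actin and c-Myb fails to prevent it. That depends on estradiol doing little besides switching on the fusion protein, which would be a reasonable assumption at the usual dose of about 1 µM or less.

Your 100 µM is a hundred times higher, and far beyond what is needed to saturate an estrogen-binding domain. At tens of micromolar, estradiol has receptor-independent effects, including disruption of microtubules, mitotic arrest and toxicity. It is also above its solubility in plain water, so some may precipitate even with serum present. Two days of that exposure could readily make fibroblasts round up and lose their orderly cables without any help from Rel.

Your controls cannot separate these explanations. The vehicle wells lack both active Rel and estradiol, while both induced groups receive the same high dose. Blind scoring and three preparations would establish that the change is reproducible, but a drug effect would be reproducible too. The Myb comparison suffers as well, because direct damage to the cytoskeleton would hide any protection that c-Myb gave against Rel.

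First check whether 100 µM is a slip for 100 nM or 1 µM. Then run the experiment at about 0.1 to 1 µM, adding empty-vector and c-Myb-only cells with and without hormone, and confirm viability and comparable v-Rel-ER expression. If only the cells carrying v-Rel-ER change shape, you can attribute the effect to Rel and ask whether c-Myb modifies it.

As planned, you could conclude only that 100 µM estradiol alters shape and actin in both cultures. You could not conclude that Rel caused the change or that c-Myb is unable to block it.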